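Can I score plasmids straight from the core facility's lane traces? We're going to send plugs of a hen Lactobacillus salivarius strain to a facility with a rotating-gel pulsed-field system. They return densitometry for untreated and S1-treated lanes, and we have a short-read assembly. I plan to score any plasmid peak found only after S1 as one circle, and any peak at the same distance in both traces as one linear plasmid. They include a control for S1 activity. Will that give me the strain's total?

**Best answer.** It will give you a minimum. A trace records where DNA ends up, and two plasmids can end up together. In your species, a circle can sit in the untreated well and, once opened by S1, travel with a similarly sized plasmid that was already visible. The S1 control passes either way. Peak area won't decide it either, since growth may be more of the same plasmid and a steady peak doesn't exclude a second. Your rule for linearity also fails, because some circles run at the same position in both lanes.

Above all, ask for a Southern transfer that includes the wells.

Beforehand, search your assembly for unplaced contigs, giving priority to those with replication genes. Check likely circles with primers facing outward from the contig ends, and sequence the product across the join. Unequal contig lengths don't guarantee separate peaks, as an apparently linear plasmid may assemble at only about three quarters of its gel size. Design one unique probe per replicon and rule out cross-hybridization. A probe for one plasmid's replication gene can overlook unrelated ones.

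Have the facility load treated and untreated DNA equally, next to lambda concatemers, then hybridize both lanes with every probe. When a signal is in the untreated well but on another plasmid's band after S1, score both plasmids. When it is on the band in both lanes, score that replicon without assigning a shape.

Get the shape from an enzyme with one site in the plasmid, well clear of any suspected ends. Wash a 2 × 2 mm plug slice, equilibrate it in buffer, and digest overnight with 20 units in 250 μl of buffer. On the next gel, a circle appears as one full-length fragment and a linear plasmid as two smaller ones. Your probe may light up only one of that pair.

Publish a total when the membranes and assembly identify the same replicons. If traces are all you can get, describe each shared peak as at least one plasmid of that approximate size, possibly linear, with a co-migrating plasmid not excluded.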